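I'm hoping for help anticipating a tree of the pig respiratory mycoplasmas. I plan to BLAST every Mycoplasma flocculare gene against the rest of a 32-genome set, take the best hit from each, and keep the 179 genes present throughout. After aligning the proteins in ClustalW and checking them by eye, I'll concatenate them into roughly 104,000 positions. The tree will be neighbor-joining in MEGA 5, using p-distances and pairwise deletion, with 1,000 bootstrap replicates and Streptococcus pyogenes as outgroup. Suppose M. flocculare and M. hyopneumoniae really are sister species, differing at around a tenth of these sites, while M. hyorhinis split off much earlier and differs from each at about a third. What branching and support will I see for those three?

The outcome depends on how the separation between these species compares with noise and bias. Across 104,000 positions, the close pair differ at roughly 10,400 sites, while each differs from M. hyorhinis at roughly 35,000. The sampling errors on those p-distances are about 0.001 and 0.0015, against a gap of about 0.23. With roughly equal rates, each sister has a terminal branch near 0.05, and their shared stem back to the split from M. hyorhinis is about 0.12, equivalent to some 12,000 differences.

The choice of distance and tree method could matter because p-distances ignore repeated substitutions. A simple Poisson correction turns 0.10 into about 0.105 and 0.33 into about 0.40, which widens the gap without changing the order. Saturation and compositional bias may disturb deep branches near the distant Streptococcus outgroup, but these three are far from saturation, and neighbor-joining has ample signal to resolve them.

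Pairwise deletion means that different pairs are compared at somewhat different sites, and one-way best hits may admit a few paralogs. Yet even if a tenth of the alignment were badly affected, distances would shift by only several hundredths, well short of 0.23. Losing half the sites would increase sampling error only about 1.4-fold. Conserved genes checked by eye are unlikely to approach either extreme.

The tree should therefore show M. flocculare and M. hyopneumoniae as sisters on short branches, with bootstrap support of 100% or very nearly so. M. hyorhinis should lie outside that pair on a longer branch, giving ((M. flocculare, M. hyopneumoniae), M. hyorhinis). Other species in the 32-genome set may branch between it and the pair, without altering the relationship among these three.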